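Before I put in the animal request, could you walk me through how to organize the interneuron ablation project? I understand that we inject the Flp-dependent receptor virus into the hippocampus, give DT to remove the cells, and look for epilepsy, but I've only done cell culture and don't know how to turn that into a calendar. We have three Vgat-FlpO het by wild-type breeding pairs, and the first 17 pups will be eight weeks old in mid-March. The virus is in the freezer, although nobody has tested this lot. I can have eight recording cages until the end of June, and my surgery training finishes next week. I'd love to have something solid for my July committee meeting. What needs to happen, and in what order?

Work backward from June and aim for one solid eight-mouse pilot. Now, confirm approval covers DT and seizures, genotype the pups (expect eight or nine hets), keep breeding and practice implants.

In mid-March, inject four hets and two wild types to test the lot. Three weeks later, give DT to two hets and both wild types, using your lab's validated dose. Check receptor expression and interneuron loss a week afterward.

If that works, inject and implant eight hets in late April, topping up from younger litters. Controls must be hets too, since they may seize after surgery without ablation. After two weeks of recovery, record at least a week of continuous baseline video-EEG, then randomize four to DT and four to saline. Record from dosing through June, comparing the groups' changes from baseline weekly, and leave early July for histology. If mice seize at baseline, claim at most that ablation worsened epilepsy.

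Line up replacement virus now, because a failed lot would use up your slack.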